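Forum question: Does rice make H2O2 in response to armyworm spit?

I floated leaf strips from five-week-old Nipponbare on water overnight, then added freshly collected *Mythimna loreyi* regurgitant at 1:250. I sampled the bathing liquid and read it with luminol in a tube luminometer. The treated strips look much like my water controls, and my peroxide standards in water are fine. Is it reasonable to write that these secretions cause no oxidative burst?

Best answer: Luminol readings depend on everything in the tube, and crude *M. loreyi* secretions suppress the light even at 1:500. They can hide a real burst entirely, and standards made in water will never reveal this.

The unidentified inhibitor behaves like a small molecule, so remove it by dialysis. Boiling or sterile filtration is unlikely to help, and further dilution also weakens the elicitor.

Spin out debris and dialyze the unheated supernatant in 3.5 kDa cut-off tubing. Overnight against several large changes of cold water is a sensible start. Apply what stays inside to rested strips at 1:100, scaling up the added volume for any swelling. Read treated and water controls beforehand and at one, three and five hours, convert with an H2O2 curve, and subtract the starting values.

To check the cleanup, add 2 µM H2O2 to the diluted preparation without tissue. After five minutes, the gain in light should approach that in spiked water. Otherwise, dialyze longer. Small elicitors can escape too, so your conclusion will cover the high-molecular-weight fraction.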